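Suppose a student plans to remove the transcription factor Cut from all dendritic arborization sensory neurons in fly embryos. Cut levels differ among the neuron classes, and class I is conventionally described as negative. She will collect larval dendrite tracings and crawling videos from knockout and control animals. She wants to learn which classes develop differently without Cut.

**1. The usual approach traces only positive classes, leaving class I untested. Why is that a flaw?**

A negative label does not guarantee an unchanged cell. In mice, M1 retinal ganglion cells called Brn3b-negative shrink when Brn3b is deleted embryonically from melanopsin cells. That establishes neither an effect nor a direction for Cut, but it is a reason to look.

**2. Which addition to her plan matters most?**

She should analyze class I in both genotypes. That means counting the neurons, tracing the same identified cells in matching segments, and scoring crawling speed and coordination, since these neurons provide proprioceptive feedback. Larvae that still crawl might crawl badly.

**3. How should she test the label and act on the answer?**

She should mark class I, hybridize both genotypes together for cut mRNA, and verify deletion so residual transcript does not raise the knockout background. If most control cells exceed that background, she calls them low-expressing and deletes cut in them alone. If just some do, she treats the class as possibly mixed. If none do, she records expression as undetected and investigates indirect effects or earlier expression for any phenotype.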